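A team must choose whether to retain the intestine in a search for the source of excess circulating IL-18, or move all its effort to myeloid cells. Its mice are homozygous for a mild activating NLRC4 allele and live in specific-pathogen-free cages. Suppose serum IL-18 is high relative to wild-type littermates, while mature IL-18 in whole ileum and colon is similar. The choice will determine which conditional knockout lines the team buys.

Dropping the intestine assumes that equal tissue levels mean the mutation cannot act there. Follow where those levels come from.

Let W and M be wild-type and mutant intestinal mature IL-18. Microbes sustain W, so littermates provide M − W against a colonized background. Removing microbes takes W close to zero, whereas a mild NLRC4 mutation can keep M above it. A negligible colonized difference therefore does not imply a negligible germ-free difference. Microbial IL-18 might obscure an increment, or both genotypes might settle at a regulated level, so no hidden increment can be calculated from these data.

Before ordering, blot colonic epithelium and whole tissue for precursor and mature IL-18. The serum result already makes this line a candidate for rederivation. If the purchase still turns on intestinal maturation, compare matched littermates germ-free and colonized, measuring mature IL-18 per tissue weight and confirming cleavage by blot. A germ-free excess would keep the gut plausible without proving that it supplies the serum or has an excess when colonized.

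Retain the intestine as a candidate.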